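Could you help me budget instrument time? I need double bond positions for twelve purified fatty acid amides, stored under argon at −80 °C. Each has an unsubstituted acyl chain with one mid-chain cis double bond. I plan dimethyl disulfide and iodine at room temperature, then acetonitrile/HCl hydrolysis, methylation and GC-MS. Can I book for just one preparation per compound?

Most people would first ask about oxidation in storage, but cold storage under argon takes care of that. I looked harder at your two reactive steps, since each is a chance to change something extra before you identify the product. Protein chemists meet this when reloading the enzyme SOD1 with metals also oxidizes its cysteines.

Your sequence causes such trouble when a hydroxy or acetoxy group adjoins the double bond. The acetates give mainly two isomeric allylic thioethers, and the alcohols' normal adducts collapse mostly to thioethers in acid. Those samples need a second preparation to establish where the bond was.

Your chains are unsubstituted, however, and isolated double bonds form ordinary adducts that survive acetonitrile/HCl. Book twelve preparations with your customary blanks. Look for each adduct 94 mass units above the unsaturated methyl ester, and read the position directly from the break between the two carbons carrying sulfur.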